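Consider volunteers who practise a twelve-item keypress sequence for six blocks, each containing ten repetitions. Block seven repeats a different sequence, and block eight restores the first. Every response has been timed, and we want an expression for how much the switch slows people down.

Let trained reaction time be B and initial disruption D. As predictions adjust, only an average fraction f of D persists across block seven. Readjustment adds an average R to block eight. Using means, the usual contrast is

(B + fD) − [B + (B + R)]/2 = fD − R/2.

Both effects therefore shrink it. To approach D, take median correct reaction time over the first two transfer repetitions, where f is nearest one, and subtract the late-training median. Score subsequent adaptation and recovery separately. This window is unvalidated, so plot every repetition to check it.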